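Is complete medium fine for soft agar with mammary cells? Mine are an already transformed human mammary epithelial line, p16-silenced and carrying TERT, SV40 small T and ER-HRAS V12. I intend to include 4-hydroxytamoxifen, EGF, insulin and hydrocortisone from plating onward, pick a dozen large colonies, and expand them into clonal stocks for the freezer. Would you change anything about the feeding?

Your feeding plan suits the job. Supplement timing becomes a concern when you compare control and p53-knockdown versions of these cells. Continuous EGF, insulin and hydrocortisone let the controls form so many colonies that knockdown adds little, so the default for that comparison is to leave them out for the first three days.

You are only picking and expanding clones, so there is no p53 comparison to obscure, and plentiful colonies are what you want. Keep all three supplements in from the start, and pick well-separated colonies as usual.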